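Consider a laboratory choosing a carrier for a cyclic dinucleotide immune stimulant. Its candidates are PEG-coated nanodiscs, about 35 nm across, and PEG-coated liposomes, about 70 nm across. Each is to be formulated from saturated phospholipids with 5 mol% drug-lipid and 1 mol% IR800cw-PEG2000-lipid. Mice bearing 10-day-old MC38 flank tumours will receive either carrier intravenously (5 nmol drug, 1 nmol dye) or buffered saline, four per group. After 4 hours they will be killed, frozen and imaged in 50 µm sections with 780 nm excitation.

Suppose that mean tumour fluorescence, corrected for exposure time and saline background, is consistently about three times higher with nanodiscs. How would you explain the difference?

Fluorescence reports the dye, so the first question is whether equal signal means equal amounts of the two carriers. Near-infrared dyes can quench one another when crowded, and liposomes would have to be about three times dimmer per dye molecule for that to explain the result. Here both carriers hold the same dye-lipid at 1 mol% in saturated bilayers, which spaces the dyes roughly 7 nm apart in each. Any quenching should be similar, and both groups receive the same 1 nmol dose. The signal is therefore a fair comparison of delivered material.

That leaves transport. PEG slows clearance of both carriers, giving them time to pass through leaky tumour vessels. They must then cross the basement membrane and a dense extracellular matrix, where movement depends largely on diffusion. Halving the diameter roughly doubles the free diffusion coefficient, and the advantage grows as gaps approach the size of the particle. A disc also has a bilayer core only about 5 nm thick, so it can enter some openings edge first. Liposomes are more readily held back at or near the vessel wall. Longer circulation could add to the discs' advantage, although this experiment does not separate the contributions.

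The nanodiscs have delivered about three times as much labelled lipid to the tumour by 4 hours, most likely because their smaller size and flat shape help them leave vessels and penetrate tissue.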